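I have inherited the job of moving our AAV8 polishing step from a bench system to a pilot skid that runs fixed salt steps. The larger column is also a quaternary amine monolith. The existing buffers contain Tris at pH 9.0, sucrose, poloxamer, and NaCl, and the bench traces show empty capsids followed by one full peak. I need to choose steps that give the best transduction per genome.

If I build a step around that peak, I will probably also collect full capsids with an externalized VP1 N-terminus. Without magnesium they mostly coelute with normal ones, so narrowing the step achieves little. I will first repeat the gradient with 10 mM MgCl₂ in both buffers, since 2 mM is unproven for AAV8. That should pull them into a later peak, and I can set my product step below its conductivity. Their potency deficit is only weakly established, so I will test both fractions at matched genome doses.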